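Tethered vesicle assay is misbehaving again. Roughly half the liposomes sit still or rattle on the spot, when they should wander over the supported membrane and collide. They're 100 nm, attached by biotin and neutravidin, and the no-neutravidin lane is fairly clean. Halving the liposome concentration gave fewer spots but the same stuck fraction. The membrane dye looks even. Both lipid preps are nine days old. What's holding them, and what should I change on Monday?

Most likely each stuck liposome has too many tethers. A 100 nm liposome with 1 mol% biotin lipid displays about 400 biotins, so it can keep collecting neutravidins until it stalls or snags. That fits your clean control and explains why dilution didn't help.

On Monday, make liposomes with your current biotin level, 0.05 and 0.005 mol%, the last giving about two outward biotins each. Predilute the biotin stock so you can pipette it accurately. Test each on fresh bilayers with your usual neutravidin and tenfold less, rinsing well before adding liposomes. In an extra lane, add about 10 µM free biotin a minute or two after tethering to cap spare sites. Fewer spots with more of them moving is the result you want. Stalling that increases with time, unless capped, also points to accumulating tethers.

The next suspect is immobile neutravidin, either aggregated or lodged in bilayer defects, which an even membrane dye won't reveal. Bleach labelled neutravidin and check its recovery. If it's poor, spin a fresh aliquot at top speed for ten minutes, use freshly cleaned glass, keep bilayer biotin near 0.1 mol% or below, and block with 0.1 mg/mL biotin-free BSA.

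Age comes third. Run the old liposomes beside the fresh ones of the same recipe, and if only the old ones stick, use future preps within three days.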